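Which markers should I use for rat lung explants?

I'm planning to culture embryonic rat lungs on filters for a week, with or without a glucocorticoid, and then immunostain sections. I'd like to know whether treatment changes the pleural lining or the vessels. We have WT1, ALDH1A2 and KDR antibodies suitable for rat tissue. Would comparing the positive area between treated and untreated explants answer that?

Only if those markers label the right structures in your untreated explants. In E12.5 mouse lungs grown for six to eight days at an air-liquid interface in RPMI with 10% serum, all three fail to reproduce their in vivo patterns, even in controls. That comes from images without quantification, and whether rat lungs behave similarly is an open question.

Grow several independent untreated explants for the full week. Collect uncultured rat lungs at a stage comparable to mouse E14.5, plus some matching the explants' total age. Process everything identically, stain in one run, and score blind. Include a rat-reactive EMCN antibody, since EMCN holds up well for endothelium in the mouse cultures.

If the young lungs fail, fix the staining. If the older lungs deviate as the explants do, suspect age. Keep markers that label their expected structures both in culture and in vivo.

Why do the mouse patterns change? That hasn't been worked out, so you can't predict the rat result from a mechanism. Run the check first, and use uncultured lungs for the pleura if you can't identify it reliably in untreated explants.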